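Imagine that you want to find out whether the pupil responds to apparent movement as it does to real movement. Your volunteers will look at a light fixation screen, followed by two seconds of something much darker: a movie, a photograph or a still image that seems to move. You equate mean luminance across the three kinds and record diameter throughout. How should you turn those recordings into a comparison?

Many of you would throw away the first second as light reflex. But the curves part company within about half a second. Movies and photographs keep the pupil dilating, while illusions make it constrict and then reopen. Start late, and you catch mainly the reopening. Average everything, and you can separate the categories, but the fall disappears into the rise.

So draw the entire time course first. Express each trial as diameter minus its average over the final 500 ms of fixation. Then report three numbers, with windows chosen beforehand from pilot data: an early slope, a late mean and an overall mean. For this design, a line fitted from 400 to 650 ms is workable. If it slopes downward, the pupil is constricting.

Why does it constrict? We don't know. The evidence for perceived motion is thin, and contrast or fine detail could be responsible. Interleave non-illusory controls with matching luminance, contrast and spatial frequency, and collect motion ratings afterwards. Argue for a perceptual contribution only if the controls lack the dip and it follows each observer's ratings.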